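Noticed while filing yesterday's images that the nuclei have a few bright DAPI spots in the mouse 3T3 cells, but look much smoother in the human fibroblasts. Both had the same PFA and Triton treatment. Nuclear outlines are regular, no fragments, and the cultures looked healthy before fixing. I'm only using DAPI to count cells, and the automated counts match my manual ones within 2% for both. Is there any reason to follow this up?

No, this is a normal species difference. The bright spots in the 3T3 nuclei are chromocentres, clusters of pericentromeric heterochromatin packed with AT-rich major satellite DNA, which DAPI stains strongly. Human fibroblasts lack these large AT-rich clusters, so their nuclei look smoother after identical fixation.

With regular outlines, no fragments and healthy cultures, there is nothing to suggest apoptosis or a staining fault. Your 2% agreement with manual counts also shows that the software isn't mistaking spots for separate nuclei, so you can keep your settings and carry on.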